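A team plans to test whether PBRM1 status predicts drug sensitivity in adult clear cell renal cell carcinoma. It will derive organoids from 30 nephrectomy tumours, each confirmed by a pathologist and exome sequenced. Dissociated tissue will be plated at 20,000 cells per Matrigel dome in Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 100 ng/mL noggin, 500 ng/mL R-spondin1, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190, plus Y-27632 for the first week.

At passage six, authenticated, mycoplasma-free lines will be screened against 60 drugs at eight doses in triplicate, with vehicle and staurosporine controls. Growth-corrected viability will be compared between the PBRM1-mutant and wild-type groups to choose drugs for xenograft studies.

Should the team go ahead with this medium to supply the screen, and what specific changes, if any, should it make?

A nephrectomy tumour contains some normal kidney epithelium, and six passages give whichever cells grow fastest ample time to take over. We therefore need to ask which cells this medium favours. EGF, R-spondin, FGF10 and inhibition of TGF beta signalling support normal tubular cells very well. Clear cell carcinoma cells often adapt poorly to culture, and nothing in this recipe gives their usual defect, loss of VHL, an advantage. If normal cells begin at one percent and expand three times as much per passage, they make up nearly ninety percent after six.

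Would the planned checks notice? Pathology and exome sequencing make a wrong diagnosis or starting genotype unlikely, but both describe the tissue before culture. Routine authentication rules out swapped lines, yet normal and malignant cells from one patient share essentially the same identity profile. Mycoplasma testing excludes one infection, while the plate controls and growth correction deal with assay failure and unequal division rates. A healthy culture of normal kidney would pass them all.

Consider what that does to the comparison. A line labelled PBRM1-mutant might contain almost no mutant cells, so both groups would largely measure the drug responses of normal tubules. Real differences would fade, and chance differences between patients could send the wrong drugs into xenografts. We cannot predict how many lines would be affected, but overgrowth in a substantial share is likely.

Does the recipe contain anything that normal cells need more than the tumour does? R-spondin1 and A83-01 are plausible candidates, since Wnt support and relief from TGF beta restraint help normal epithelium keep renewing. If the cancer can manage without them, they mainly feed its competitor. The genotype cannot tell us whether it can, and VHL loss is no assurance that EGF is dispensable either, so these needs have to be measured.

The team should settle the medium before committing all 30 tumours. From the first few nephrectomies, it should plate equal numbers of tumour and adjacent normal cells separately, in the full recipe and in versions that each lack one factor. After about two weeks, it should compare each organoid count with that sample's count in full medium. Factors the tumours need stay in, while those whose removal hurts only normal kidney come out from the first plating.

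Because single omissions can hide redundancy, the team should confirm that the reduced recipe sustains growth and each patient's tumour mutations through passage six before it supplies the screen.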